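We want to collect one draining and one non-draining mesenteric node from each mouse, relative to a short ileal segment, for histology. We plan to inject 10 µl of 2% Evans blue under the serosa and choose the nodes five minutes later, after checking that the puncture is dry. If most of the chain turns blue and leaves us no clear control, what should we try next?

Leakage over the surface would be the natural suspect, but a dry puncture argues against it.

Consider instead that you are sorting things into connected and unconnected by whether a stain reaches them. A stain that ranges beyond its source puts bystanders in the connected group. Evans blue at this strength travels along the bowel, vessels and nodes, so you could discard good controls, or section a node that serves another segment.

Try Chinese calligraphy ink next, which stays at the site and blackens the draining node within seconds. Chicago blue at 2% spreads as well, and other black suspensions aren't equivalent: India ink and graphite show no drainage, so every node would pass as a control. The reason for the difference hasn't been tested.

Use AMI ink as supplied, and inject 10 µl with the chain already in view. Accept it if the pocket stays compact and a vessel and node darken within a minute. Collect that node, normally the last of the four small-intestinal nodes, and take the unstained first as your control.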